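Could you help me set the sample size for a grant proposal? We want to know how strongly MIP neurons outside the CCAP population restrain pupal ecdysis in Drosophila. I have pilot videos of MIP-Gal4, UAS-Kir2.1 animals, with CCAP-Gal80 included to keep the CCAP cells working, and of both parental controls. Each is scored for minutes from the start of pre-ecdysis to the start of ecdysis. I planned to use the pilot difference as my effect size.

Settle the genotype before calculating power. CCAP-Gal80 leaves MIP-Gal4 partly active in the CCAP neurons of abdominal neuromeres 1–4, which start ecdysis. Silencing them delays the switch, so your pilot could understate an acceleration. That bias is inferred from larval reporter staining and has not been measured.

1. Rebuild the cross with Pburs-Gal80 or Burs-Gal80. These cells also make bursicon, and either line suppresses MIP-Gal4 there. Pburs has the narrower pattern.
2. Expect the CCAP/MIP cells in neuromeres 8–9 to stay silenced, because they lack bursicon. Since your question requires sparing them too, try keeping CCAP-Gal80 alongside the new line. This combination is untested.
3. Combine each option with MIP-Gal4 and UAS-mCD8-GFP, and stain for GFP and CCAP at pupal ecdysis. In each segment, protected cells should show CCAP without GFP, while your targets retain GFP.
4. Repeat the timing with each option, without Gal80, and in both parents. Use the staining to distinguish leakage from differences in coverage.

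Take your effect size and variance from the genotype whose protection you have confirmed.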